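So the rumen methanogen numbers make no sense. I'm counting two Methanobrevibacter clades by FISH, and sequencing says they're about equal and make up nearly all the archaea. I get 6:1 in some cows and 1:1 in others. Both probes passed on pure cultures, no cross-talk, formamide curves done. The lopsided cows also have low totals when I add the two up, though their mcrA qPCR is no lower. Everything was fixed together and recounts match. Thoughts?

You're probably missing cells from one clade in the lopsided cows. Low totals with normal mcrA fit that, and if the commoner clade is counted correctly, 6:1 should leave you about 60% of the expected total. My first suspect is a strain in those cows with a mismatch at the probe site, which your pure cultures wouldn't reveal.

Check the probe against each cow's sequence variants, looking for one that is abundant only in the lopsided animals. If your amplicon misses the site, sequence near full-length archaeal 16S from two cows of each kind. If you find a variant, add a matching probe in equal amounts and recheck the formamide conditions, or move to a conserved site.

Meanwhile, hybridize those four samples with both clade probes, ARC915 in a third colour, and DAPI. Plenty of bright archaea with neither clade label would support a mismatched or poorly accessible probe site. If ARC915 counts are low too, the cells are more likely impermeable or dim. Then include ARC915 for every cow, since the shortfall varies between them.

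Permeability is my second suspect, because Methanobrevibacter has a pseudomurein wall that lysozyme won't cut, and rumen cells can be tougher than cultures despite identical fixation. Try a time course with the endopeptidase PeiW or PeiP if you can get some, or three to five freeze-thaw cycles if not, checking that you aren't losing the other clade. If cells remain faint, low ribosome content is likelier, and doubly labelled probes with unlabelled helpers should help. I'd hold off on CARD-FISH, as its bulky enzyme makes entry harder.

If you extracted DNA from whole contents but strained the FISH samples, also check the retained material, because methanogens attach to feed particles and protozoa. Should the gap persist, use clade-specific qPCR on the same fraction for the ratio, and report the FISH counts as minimums. Give each as a fraction of the ARC915 count and leave the remainder unassigned, because dividing by their sum inflates the better-detected clade.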